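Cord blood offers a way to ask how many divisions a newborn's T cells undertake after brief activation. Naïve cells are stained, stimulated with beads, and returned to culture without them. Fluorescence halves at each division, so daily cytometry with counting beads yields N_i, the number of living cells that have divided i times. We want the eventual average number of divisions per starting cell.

One founder yields 2^i descendants, so generation i represents C_i = N_i/2^i founders. Mean division is therefore Σ(i × C_i)/ΣC_i, and we seek its plateau. Excluding feedback from secreted IL-2 requires blockade, but deprivation kills cells, shrinking the denominator until the estimate becomes unstable.

We thus need survival without further division. Combining 31.6 U/mL IL-2 with 5 µg/mL MQ1-17H12 and 1 µg/mL basiliximab provides this in naïve cells, despite exceeding neutralizing capacity. Cord blood needs its own validation: compared with blockade alone, late ΣC_i should be higher and reliably measured means should agree.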